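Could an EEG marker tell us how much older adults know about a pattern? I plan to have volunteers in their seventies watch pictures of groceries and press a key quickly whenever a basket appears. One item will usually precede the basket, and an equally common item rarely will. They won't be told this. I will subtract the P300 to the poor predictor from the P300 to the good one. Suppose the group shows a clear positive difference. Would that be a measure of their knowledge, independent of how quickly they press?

With randomly assigned items, it would show that the group learned. Independence from speed needs more evidence, because the good predictor will tend to precede faster presses, so your subtraction also compares fast trials with slow ones.

In young adults who can report the predictive cue in a speeded visual task, a strict whole-scalp test no longer detects the enhancement in subsets matched for response time (RT). A similar enhancement appears between fast and slow trials with the same good predictor. It probably reflects using the cue to prepare, though noticing a cue known to matter would also fit. Results differ between labs, and in older adults this is a risk to check, as follows.

1. Ask afterwards what predicted the basket. Analyse late trials from those who state the relation, since a correct forced-choice guess is not enough.
2. Measure parieto-occipital amplitude 300–600 ms after the cue. Keep one statistical test throughout, because moving from selected electrodes to a strict whole-scalp test can hide an effect.
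3. Within each person, pair good- and poor-predictor trials whose RTs differ by less than 5 ms, and compare amplitudes. Repeat at 10 and 15 ms.
4. Compare each person's fastest and slowest thirds of good-predictor trials.
5. Draw unmatched subsets from the same people, as small as the matched ones, and compare the matched and unmatched group effects using confidence intervals.

The interpretation hinges on that last step. Matching discards trials, so if the unmatched subsets lose the effect too, its disappearance tells you nothing.

If the difference survives matching, treat it as carrying cue information beyond speed. If the unmatched subsets keep it, matching clearly shrinks it, and fast trials show the larger P300, report it as tied to performance and use the interviews as your measure of knowledge.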